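Fluorescent cargo can drain from a cell's Golgi apparatus at full speed even when the sorting factor AP-1 is missing. It escapes through apparently unsorted tubules that depend on microtubules. Dismantle the microtubules too, and the lack of AP-1 shows up as a clear delay. A part's importance can stay invisible until its alternatives are also out of action.

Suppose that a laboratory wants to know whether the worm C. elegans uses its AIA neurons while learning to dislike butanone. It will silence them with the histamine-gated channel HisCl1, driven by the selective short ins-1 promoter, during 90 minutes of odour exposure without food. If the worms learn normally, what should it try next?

Here too, one part is disabled and only the end product is counted, so a detour could conceal the damage. AIA corresponds to the sorting factor, and learning to cargo exit. Other neurons probably provide the detour, although weak silencing remains possible. Abandoning AIA would mean accepting a false negative.

Unlike the tubules, those neurons are unidentified, so the next move is to silence more widely. A gcy-28d::HisCl1 line expressing in AIA and several other neurons can nearly abolish this learning. Choose such a line by inspecting its expression, and confirm that it learns without histamine. Then knock down HisCl1 in AIA, using sense and antisense RNA from the long ins-1 promoter. Learning that returns on 10 mM histamine places AIA in the responsible circuit.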